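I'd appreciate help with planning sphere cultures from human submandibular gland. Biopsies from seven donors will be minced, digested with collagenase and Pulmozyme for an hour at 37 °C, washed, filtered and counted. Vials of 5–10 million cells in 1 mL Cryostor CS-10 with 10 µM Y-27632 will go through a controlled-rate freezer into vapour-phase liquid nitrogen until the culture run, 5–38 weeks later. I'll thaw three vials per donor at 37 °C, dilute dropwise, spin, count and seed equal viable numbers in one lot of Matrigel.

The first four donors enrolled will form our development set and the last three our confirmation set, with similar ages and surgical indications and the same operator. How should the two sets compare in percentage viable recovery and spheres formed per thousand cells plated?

The one systematic difference is that the development donors were enrolled first, so their vials will have been frozen longer, by up to 33 weeks. For that to matter, cells would have to deteriorate appreciably over months in storage. A properly maintained vapour-phase tank holds them below roughly −150 °C, well under the glass transition near −120 to −130 °C, where diffusion and degradative chemistry have effectively stopped. Five weeks and 38 weeks are equivalent for your purposes.

The real losses occur during digestion, freezing and thawing, and every vial goes through those once, with the same medium, cooling programme and operator. Seeding equal viable numbers in one Matrigel lot also keeps differences in yield or matrix from carrying into the sphere counts.

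What remains is mainly variation between glands, such as their fat, fibrosis and progenitor content. With similar ages and indications, that has no reason to favour either set, although means from four and three donors will differ somewhat by chance. Average the three vials for each person and treat the donor as the replicate.

Expect the two sets to have similar percentage viable recovery and similar numbers of spheres per thousand cells, within ordinary donor-to-donor scatter. You can keep the split by enrolment order and run the cultures as planned.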